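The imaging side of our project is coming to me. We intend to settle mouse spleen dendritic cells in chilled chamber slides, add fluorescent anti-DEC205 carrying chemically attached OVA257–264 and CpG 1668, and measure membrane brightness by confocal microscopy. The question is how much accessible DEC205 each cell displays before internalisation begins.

A bright rim will not necessarily mean DEC205. Both this peptide and phosphorothioate CpG bind these cells in the cold, whichever instrument I use. Switching to a longer peptide or genetic ovalbumin fusion removes only the peptide route, so CpG must go too. For each cargo, I will image a matching isotype conjugate and bare antibody, plus wells pretreated with unlabelled antibody, free peptide or non-stimulatory phosphorothioate oligonucleotide, remembering that single blocks can fail with CpG attached. I will take the receptor measurements from a CpG-free fusion.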